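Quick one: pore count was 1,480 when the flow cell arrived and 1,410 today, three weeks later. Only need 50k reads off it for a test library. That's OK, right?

Yes, that's fine. A drop of 70 pores is about 5%, which is within the normal variation between checks, and 1,410 is a healthy count for a MinION flow cell. With a decent library, you should have 50k reads within an hour or so for DNA, or a few hours for direct RNA.

You'll use very little of the flow cell's capacity, so it's worth saving for another run:

1. Stop at around 60k reads, to allow for those that fail the quality filter.
2. Wash it with the Flow Cell Wash Kit, add storage buffer and keep it at 2 to 8 °C.
3. Check the pores again before reuse, and use different barcodes if you can, since a little library can carry over.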